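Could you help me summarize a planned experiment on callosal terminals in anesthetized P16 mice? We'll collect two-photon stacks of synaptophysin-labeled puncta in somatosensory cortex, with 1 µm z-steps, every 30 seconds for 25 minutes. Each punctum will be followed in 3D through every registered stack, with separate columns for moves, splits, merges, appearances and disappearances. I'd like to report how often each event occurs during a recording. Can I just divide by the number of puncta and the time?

Your event counts will come from continuous tracks, with each punctum seen again half a minute later. False turnover can arise when puncta are paired by position across a long gap, such as a day, and one that has relocated is scored as a loss and a gain. Your recordings follow those journeys and already give moves, splits and merges their own columns.

So yes, divide as planned. For each event type, calculate 100 × events/(puncta × 25), and report it separately as events per 100 puncta per minute.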